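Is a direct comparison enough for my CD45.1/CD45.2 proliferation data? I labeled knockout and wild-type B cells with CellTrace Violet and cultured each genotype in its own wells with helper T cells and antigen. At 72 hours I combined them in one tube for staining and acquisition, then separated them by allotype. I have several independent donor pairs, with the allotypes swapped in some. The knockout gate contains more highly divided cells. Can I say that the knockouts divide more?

Yes, the direct comparison answers your question. Two allotypes on one plot call for more care when the cells have spent the response in the same animal or well. There, a stronger competitor can take limited help from its wild-type neighbors and widen the gap by slowing them, so you would need parallel wild-type:wild-type mixes to see which side changed.

Your genotypes did their dividing in separate wells, each with its own helpers. They met only in the staining tube, when the dye had already been diluted. The knockouts had no opportunity to alter wild-type division, so your baseline is valid.

Gate live single B cells, split them by allotype and apply the same division threshold to both. Average the technical wells for each donor, calculate knockout minus wild type for each donor pair run together, and report the mean difference with its confidence interval. If that interval supports an increase, you can say that knockout B cells divide more under these culture conditions.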